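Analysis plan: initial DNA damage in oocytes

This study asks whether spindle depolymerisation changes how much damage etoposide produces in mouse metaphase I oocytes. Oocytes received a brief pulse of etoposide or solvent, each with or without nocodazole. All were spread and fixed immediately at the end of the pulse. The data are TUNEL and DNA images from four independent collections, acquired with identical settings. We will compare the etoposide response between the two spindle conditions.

TUNEL intensities arise when an enzyme adds labelled nucleotides to the DNA ends it can reach. They can understate damage once injured oocytes have spent a recovery period without microtubules, because the bivalents then become disorganised and probably harder to label. Our oocytes were fixed as the pulse ended and had no such period. Nocodazole alone preserves chromosome structure, and fresh damage still labels in its presence. We will therefore use the ordinary intensity comparison.

We will outline chromosomes in the DNA channel, measure mean TUNEL intensity within that outline, and subtract local background. The analyst will be blind to treatment. Each oocyte will contribute one value, and these values will be averaged by group within each collection.

The induced signal will be the etoposide mean minus the matching solvent mean, calculated separately with and without nocodazole. We will compare these responses as pairs within collections and report their mean difference with a 95% confidence interval. The result will be interpreted as the effect of nocodazole on initial damage.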